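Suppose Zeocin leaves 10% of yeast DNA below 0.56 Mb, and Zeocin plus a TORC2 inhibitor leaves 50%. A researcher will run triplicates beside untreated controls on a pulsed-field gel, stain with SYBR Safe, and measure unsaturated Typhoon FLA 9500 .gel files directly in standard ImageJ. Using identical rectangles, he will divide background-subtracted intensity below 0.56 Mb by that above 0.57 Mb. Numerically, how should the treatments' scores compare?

If fluorescence is proportional to DNA mass and the rectangles capture essentially all the DNA, Zeocin should score 10/90, or 0.11, and the combination 50/50, or 1.0. That is a ninefold difference.

This requires the pixel values read by ImageJ to be proportional to fluorescence, and here they are not. Typhoon .gel files store square-root-encoded values to fit a wide dynamic range into 16 bits. The scanner's analysis software reverses this encoding, whereas standard ImageJ reads the stored values as an ordinary TIFF. Faint smears therefore gain weight relative to bright chromosome bands. Avoiding saturation, using identical rectangles and running triplicates do not correct this.

As a rough illustration, with signal spread evenly over equal areas and negligible background, the scores become √(10/90), or 0.33, and √(50/50), or 1.0. Actual values will depend on band shapes and background, because the square root is applied to each pixel before subtraction and summing. For the same reason, squaring the final scores will not reliably recover the true ones.

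He should convert the images with the Linearize GelData plugin before subtracting background, or measure them in ImageQuant. As planned, the combination will still score higher, but by very roughly threefold instead of the true ninefold.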